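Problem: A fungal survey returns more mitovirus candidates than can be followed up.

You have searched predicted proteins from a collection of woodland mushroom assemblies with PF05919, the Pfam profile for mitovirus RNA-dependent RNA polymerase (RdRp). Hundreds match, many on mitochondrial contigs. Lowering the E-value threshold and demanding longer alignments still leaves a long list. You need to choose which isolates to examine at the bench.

Likely cause: The alignment behind PF05919 has included reverse transcriptase (RT) relatives, such as the intron maturases found in fungal mitochondria. The profile has learned to recognize them, so tighter thresholds cannot be relied on to remove them.

Remedy: Make a tree of your release's source alignment, and use characterized members to label the RdRp and RT branches. Build one profile per group with hmmbuild, and rescore all hits with both. Subtract each protein's RT bit score from its RdRp bit score, and keep only positive differences. Leave near ties unresolved, judging that margin from known RTs and RdRps withheld from both profiles. If the tree has no RT branch, omit the split but still compare candidates against RTs.

Next, discard survivors with a strong BLAST match to an RT or an RT-like PalmScan core. Select isolates whose candidates have at least two more kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp. These criteria are heuristic and partly overlap.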